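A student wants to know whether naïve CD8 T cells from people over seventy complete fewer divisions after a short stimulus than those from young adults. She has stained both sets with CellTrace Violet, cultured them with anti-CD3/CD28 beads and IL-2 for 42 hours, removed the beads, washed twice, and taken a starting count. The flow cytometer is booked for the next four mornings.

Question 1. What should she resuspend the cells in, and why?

She should give them 31.6 U/mL IL-2 together with two blockers, anti-IL-2 (MQ1-17H12) at 5 µg/mL and anti-CD25 (basiliximab) at 1 µg/mL. The antibodies control for each donor's own IL-2, but used alone they leave too few survivors for a trustworthy late reading. The supplement preserves those cells without making them divide for longer, despite being about threefold more than the antibodies neutralize.

Question 2. How does she obtain and verify her result?

Each morning she converts absolute live counts to cohorts, C_i = N_i/2^i, where i is the generation. She reports each donor's peak value of Σ(i × C_i)/ΣC_i. The recipe has had little independent testing, so she confirms in both age groups that late cohort totals exceed those in antibodies-only wells, while Myc loss and mean division agree wherever cells are plentiful. If division increases, she reduces the IL-2.

Question 3. Can these wells also show whether age affects survival?

They cannot do so alone, because they mask differences in IL-2 output. She needs plain-medium wells too. If an age gap appears only there, she should measure supernatant IL-2 and surface CD25 before interpreting it.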